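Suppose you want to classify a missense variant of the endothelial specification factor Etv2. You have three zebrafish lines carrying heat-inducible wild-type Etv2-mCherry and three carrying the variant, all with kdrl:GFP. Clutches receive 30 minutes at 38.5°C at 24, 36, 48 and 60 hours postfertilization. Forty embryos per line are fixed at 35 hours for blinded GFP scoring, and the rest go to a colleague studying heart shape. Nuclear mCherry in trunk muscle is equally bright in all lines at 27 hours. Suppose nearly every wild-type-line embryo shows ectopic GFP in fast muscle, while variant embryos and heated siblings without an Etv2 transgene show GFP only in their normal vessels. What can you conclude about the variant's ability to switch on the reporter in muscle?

The scored embryos are fixed at 35 hours, so they receive only the 24-hour heat shock. Whatever the three later pulses do to health or heart shape cannot affect this comparison. I am looking at the response to one pulse after eleven hours.

That could have been too little time, or too late a stage for muscle to respond, but nearly every wild-type-line embryo shows ectopic GFP, so the window is adequate. Heat alone does not explain the signal, since heated siblings without the transgene lack it. Normal vessel GFP in the variant embryos also tells me that they carry a working reporter and that fluorescence survived fixation.

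Next I wonder whether the variant protein ever reached the place where it must act. Equally bright nuclear mCherry in trunk muscle at 27 hours argues against poor induction, failed nuclear entry or gross instability. The variant might decay faster afterward, but that would be a possible mechanism for its failure and would leave the observation standing. The tag is shared with the active wild-type fusion, so it does not in itself prevent activation.

An unlucky insertion site could mislead me with one line, but hardly with three per construct that agree and express equally. With 120 embryos per construct scored blind, neither chance nor scorer expectation plausibly produces an almost all-or-none difference.

What remains is the scope of the claim. Visual scoring has a detection threshold, so slight residual activity could go unseen. The experiment also does not separate defective DNA binding from defective folding or partner recruitment, and muscle may demand more of Etv2 than an endothelial precursor does.

I conclude that the variant has lost the ability to switch on kdrl:GFP detectably in fast muscle under conditions where comparably expressed wild-type protein does so reliably. I would classify it as loss of function in this assay, without extending that to a complete null in normal vascular development. I am very confident in that reading and see no need for another experiment to support it.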